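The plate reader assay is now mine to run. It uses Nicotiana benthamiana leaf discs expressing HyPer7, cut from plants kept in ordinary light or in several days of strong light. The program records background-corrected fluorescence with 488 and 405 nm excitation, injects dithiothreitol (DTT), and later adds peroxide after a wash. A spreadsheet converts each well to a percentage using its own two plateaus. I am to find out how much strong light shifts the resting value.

Scaling every well to itself looks tidy, but it assumes that DTT always reduces the sensor. Strong light may alter redox balance, and in altered tissue DTT can oxidise HyPer7 instead. A steady plateau would not reveal this, and the spreadsheet would understate oxidation. Whether light acclimation causes the reversal is untested as far as I know.

So I need buffer-only wells for both light regimes. I will infiltrate discs with buffer or 10 mM DTT and compare them at three minutes, rejecting DTT wherever the ratio is not lower. Separate discs will co-express ascorbate peroxidase in the sensor's compartment, beside controls lacking it, and will never receive DTT. Whichever treatment reproducibly reads lowest gives Rmin. Rmax comes from discs without added enzyme, three minutes after 10 mM peroxide, with saturation confirmed.

Then I can compute 100 × (R − Rmin)/(Rmax − Rmin). If strong-light discs have no valid floor, I will apply ordinary-light wild-type endpoints to everything and say so, provided the maxima agree. Any shift should also show in the raw ratios.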